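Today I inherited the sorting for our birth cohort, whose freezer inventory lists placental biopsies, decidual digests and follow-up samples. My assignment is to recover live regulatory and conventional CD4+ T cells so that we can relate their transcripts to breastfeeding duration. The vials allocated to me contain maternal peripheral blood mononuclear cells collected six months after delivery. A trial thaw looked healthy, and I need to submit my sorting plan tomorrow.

Low CD127 identifies Tregs well in blood but misses some in decidua. If I were thawing the digests, I would choose CD25-high CD26-low Tregs and broad CD25-low/intermediate conventional cells, keeping the probable effectors with high PD-1. I would also test that choice, given the conflicting experience elsewhere.

My vials hold blood cells, however, so I have no reason to change anything. I'll request CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells, then confirm their identity with FOXP3 and Helios on a fixed sample of each.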